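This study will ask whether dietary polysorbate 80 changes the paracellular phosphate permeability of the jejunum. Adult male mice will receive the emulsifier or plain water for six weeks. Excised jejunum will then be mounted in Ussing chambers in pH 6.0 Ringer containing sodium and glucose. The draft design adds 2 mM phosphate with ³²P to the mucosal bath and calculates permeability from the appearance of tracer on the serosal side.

That calculation would overstate paracellular permeability. At 2 mM, absorptive flux in this preparation exceeds reverse flux, likely through the work of a carrier. Carriers saturate while diffusion keeps growing with concentration, and at 70 mM the two directions are similar.

Any 2 mM flux will be called mostly passive only if it matches the flux in adjacent tissue with gradient and tracer reversed, both pieces being clamped to 0 mV. For the primary comparison between groups, we will use 70 mM and divide flux per unit area by donor concentration.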